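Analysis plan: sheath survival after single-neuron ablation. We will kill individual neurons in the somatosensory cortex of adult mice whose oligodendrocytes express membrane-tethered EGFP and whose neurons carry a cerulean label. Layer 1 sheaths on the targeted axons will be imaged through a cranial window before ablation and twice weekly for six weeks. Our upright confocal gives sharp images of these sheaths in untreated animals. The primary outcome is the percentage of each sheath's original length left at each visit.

All length measurements, including baseline, will use two-photon excitation. A sheath without its axon can become bright pieces linked by thin, dim membrane that confocal imaging can miss. Subtracting those apparent gaps would probably overstate loss, and baseline normalization would not help because the dimming develops afterward.

We will excite at 950 nm to avoid cerulean, using a 20×, 1.0 NA water objective and 1.5 µm z-steps. Power, averaging, and threshold will be set on pilot sheaths that have already lost their axons, so that faint links exceed background.

Sheaths roughly parallel to the pia will be traced on projections of about eight slices and aligned to baseline using neighboring structures. We will examine each apparent gap in single slices at raised contrast. Linked pieces count as one sheath. Only shortened ends and, by convention, signal-free gaps over about 1.5 µm will be subtracted. Percent remaining is 100 × current length / baseline length.

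Evidence for the confocal bias is qualitative, and two-photon imaging may also miss membrane. We will estimate the bias by imaging some affected and healthy sheaths both ways in one session.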